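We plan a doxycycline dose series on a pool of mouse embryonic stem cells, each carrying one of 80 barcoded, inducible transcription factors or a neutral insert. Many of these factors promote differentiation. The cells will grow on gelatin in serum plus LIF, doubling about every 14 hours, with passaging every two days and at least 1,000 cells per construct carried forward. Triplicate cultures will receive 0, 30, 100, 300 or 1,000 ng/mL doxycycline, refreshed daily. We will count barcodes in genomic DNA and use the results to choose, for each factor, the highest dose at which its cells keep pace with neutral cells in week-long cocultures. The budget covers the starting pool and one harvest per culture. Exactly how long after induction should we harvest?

What must this harvest predict? I need to know whether each factor's cells keep pace over a week, which suggests harvesting at seven days. That allows 168/14 = 12 doublings, so I should check whether anything makes so long a run misleading.

Could I harvest earlier and extrapolate? Only if each growth disadvantage were constant from the start, which nobody has measured here. Differentiating cells may divide normally for several days, then slow down or fail to reattach after passaging. An early harvest could approve a dose that fails by the end of the week, and one time point cannot reveal that curvature.

Will strongly affected constructs disappear by day seven? Some may, but I only need to know that those doses fail. Near the boundary, counts should remain informative. A 5% growth rate deficit costs 12 × 0.05 = 0.6 doublings, leaving 2^−0.6, or about 66%, of the expected abundance. With 1,000 cells per construct carried forward and triplicate cultures, drift is unlikely to hide that.

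Could silencing or slow differentiation disguise a harmful dose? Cells that stop expressing their factor keep their barcodes, so they could. However, the same escape can occur in the intended cocultures, and shortening the screen would trade that risk for missing delayed effects. Keeping pace will not by itself prove continued expression or pluripotency.

What about doxycycline toxicity or the pool average shifting as constructs drop out? Comparing each factor with the neutral insert in the same culture accounts for shared drug effects and changing composition. The starting pool supplies the initial ratios, and the untreated cultures expose effects of leaky expression.

Would waiting longer help? It would magnify small deficits, but could also reject doses that work perfectly well for the week required.

I would therefore harvest seven days, or 168 hours, after first adding doxycycline, passaging on days two, four and six as planned. I expect clear depletion of the strong differentiation factors at higher doses, and I am confident this is the right single time point, though borderline dose calls will be less certain.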